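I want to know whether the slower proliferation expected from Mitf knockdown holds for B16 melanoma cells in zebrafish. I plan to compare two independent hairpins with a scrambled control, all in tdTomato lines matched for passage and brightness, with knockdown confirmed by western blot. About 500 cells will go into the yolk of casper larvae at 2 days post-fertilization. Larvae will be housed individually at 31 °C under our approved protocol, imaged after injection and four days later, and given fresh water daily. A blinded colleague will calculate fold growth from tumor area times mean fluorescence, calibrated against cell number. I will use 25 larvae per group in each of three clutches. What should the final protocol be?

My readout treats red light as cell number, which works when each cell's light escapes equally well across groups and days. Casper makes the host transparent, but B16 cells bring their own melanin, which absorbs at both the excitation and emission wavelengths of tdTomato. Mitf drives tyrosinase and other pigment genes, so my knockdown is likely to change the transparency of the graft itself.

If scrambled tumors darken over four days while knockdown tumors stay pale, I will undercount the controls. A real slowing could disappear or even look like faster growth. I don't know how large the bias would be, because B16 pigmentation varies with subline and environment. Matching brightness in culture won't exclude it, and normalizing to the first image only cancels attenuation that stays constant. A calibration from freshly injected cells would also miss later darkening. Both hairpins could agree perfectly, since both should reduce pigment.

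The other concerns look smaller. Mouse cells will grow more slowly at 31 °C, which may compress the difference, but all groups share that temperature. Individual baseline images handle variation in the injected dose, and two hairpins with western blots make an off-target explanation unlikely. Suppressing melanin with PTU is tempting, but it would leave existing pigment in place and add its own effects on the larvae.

Even a perfect count leaves a question: will the graft still be growing when I measure it? Two time points cannot distinguish slow division from growth followed by loss. The actual course cannot be reasoned out and has to be measured experimentally. B16 in yolk can expand for about three days, then drop sharply at 5 to 6 days post-fertilization, just before my endpoint. That evidence is thin, and yolk grafts behave differently between labs, so I need to check mine.

I will first image all three lines daily in a pilot clutch, with flow counts of dissociated sister larvae to tell darkening from real cell loss. I will then fix the main endpoint at the last day on which controls are still rising, and run the three blinded clutches with counts at injection and on that day. Any later decline will be reported separately as persistence. If controls never grow, I will repeat the pilot in the perivitelline space before drawing conclusions about Mitf.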